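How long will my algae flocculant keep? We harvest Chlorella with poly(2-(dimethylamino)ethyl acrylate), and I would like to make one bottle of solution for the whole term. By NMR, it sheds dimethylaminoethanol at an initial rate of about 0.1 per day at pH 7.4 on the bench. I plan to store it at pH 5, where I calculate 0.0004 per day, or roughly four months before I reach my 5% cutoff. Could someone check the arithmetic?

The division is right, but plan on about three days. You have assumed that the rate tracks bulk hydroxide, and in this polymer family it doesn't. Expect your pH change to slow the first day's hydrolysis only six- or sevenfold. Even in the slower phase that follows, the benefit is around twentyfold, far short of 250.

A 5% cutoff corresponds to B = −ln(0.95) = 0.051. Dividing by an initial rate k1 of about 0.016 per day gives the three days, assuming nothing has hydrolysed yet. That rate applies to dilute copolymer in deuterated phosphate saline at 22 °C, so check your own bottle.

Measure the released fraction x straight away, several times that day, and daily for at least a week, confirming that the pH holds. Fit two lines to −ln(1 − x) against time, with slopes k1 and k2 and a break at t1. Once B exceeds k1·t1, you can extend the limit to t1 + (B − k1·t1)/k2. Use upper confidence bounds for the slopes, and test a second bottle at the resulting expiry.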